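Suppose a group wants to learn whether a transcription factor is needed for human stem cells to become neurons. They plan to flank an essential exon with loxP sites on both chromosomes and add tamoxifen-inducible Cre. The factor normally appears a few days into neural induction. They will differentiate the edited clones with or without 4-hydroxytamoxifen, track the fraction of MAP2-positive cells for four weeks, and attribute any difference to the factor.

**1. If treated and untreated cultures produce neurons equally well, is the factor dispensable?**

That conclusion requires the untreated cells to make a normal amount of it. Both arms carry the inserted sequences, so any damage those cause is invisible in the comparison. Mice provide a precedent. In a colony carrying the floxed Atf4 allele MGI:4360510, homozygotes lack detectable ATF4 in injured sensory ganglia without ever encountering Cre. Other floxed alleles give clear Cre-dependent effects, and the mouse defect does not show that these human cells are faulty. It is a reason to check a new allele before relying on it.

**2. What should the group measure before starting the four-week experiment?**

They should compare the protein in homozygous floxed cells lacking Cre with that in the unedited parental line. About three independent floxed clones and three parental cultures make a reasonable test. Each is sampled before neural induction and on the day the factor normally peaks, since undifferentiated cells could all give blank lanes.

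The samples go on one blot with a loading control. An early neural marker that does not depend on the factor should confirm that induction worked, and the induced parental cells must show a clear band. Sequencing the edited locus cannot replace this, because it does not measure protein. Nor can one or two downstream genes, which other regulators may keep active.

**3. How does the result determine the experiment?**

If the floxed clones match the parental line, the group adds inducible Cre and confirms that the protein remains without the drug and disappears with it. Untreated cultures are then suitable controls. A drop after Cre would not have been enough alone, because the starting level could already have been low.

If the floxed clones give a weak or absent band, the group should keep the parental line as its reference and track differentiation using verified knockdown or a redesigned allele that passes the same test.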